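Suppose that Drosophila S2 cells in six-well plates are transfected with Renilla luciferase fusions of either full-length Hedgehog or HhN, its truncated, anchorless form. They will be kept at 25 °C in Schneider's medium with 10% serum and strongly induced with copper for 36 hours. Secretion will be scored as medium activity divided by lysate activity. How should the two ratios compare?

Induction raises demand while the medium stays the same. A mixture that sustains resting cells may lack enough of something needed for extra work, and the cells then seem incapable of it. Isolated mouse muscle, for example, increases protein synthesis when stretched in full culture medium, but not detectably in a buffer with glucose and amino acids, possibly for want of some unidentified nutrient.

Here the extra work is Hedgehog's self-cleavage, which consumes cholesterol, a substance insects cannot make. Uncleaved precursor remains largely in the endoplasmic reticulum and adds to the lysate signal. Expect a lower ratio than for HhN, with a gap too easily credited entirely to the membrane anchor.

Even complete medium can leave overexpressed Hedgehog short of cholesterol. Supplementing it raises full-length cleavage and secretion without raising HhN secretion, so the gap should narrow. Give both cultures water-dispersible cholesterol at the supplier's 1× strength for five days after transfection, and again in the induction medium. Blot the lysates and report the fraction cleaved beside the full-length ratio.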